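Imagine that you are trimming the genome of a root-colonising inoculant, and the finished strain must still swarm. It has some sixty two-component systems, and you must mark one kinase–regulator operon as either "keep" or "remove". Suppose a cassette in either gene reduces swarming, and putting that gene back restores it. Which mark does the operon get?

You can't choose yet, because removal takes away both proteins, whereas each mutant may leave one unpartnered. Rescue cannot distinguish that from lost function. One Burkholderia pair gives poor swarmers when disrupted singly and vigorous ones when disrupted together, and yours might too. So delete both genes, and run two independent isolates beside the singles and the parent. If the double is impaired and both genes rescue it, keep the operon. If its confidence interval excludes the smallest loss you agreed would matter, mark the whole operon for removal.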